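Electrospray is meant to give a molecule a charge so that it can be weighed. With an unheated source and acetonitrile-rich solvent, however, a small amine may also gain a solvent molecule, probably in part through incomplete drying. Most of its signal then appears at an unexpected mass.

Digesting transfer RNA is meant to free its nucleosides for counting. Some elaborately modified uridines come out partly in a heavier form, probably generated by the cleavage itself, and escape the count. Both methods divert a real species into a related one of their own making.

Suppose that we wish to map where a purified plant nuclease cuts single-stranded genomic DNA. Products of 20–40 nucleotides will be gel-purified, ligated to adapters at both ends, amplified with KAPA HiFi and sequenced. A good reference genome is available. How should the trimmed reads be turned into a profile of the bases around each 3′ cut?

The converting step here is amplification, and the related form would be a shortened read. In excision repair sequencing, which builds similar libraries, KAPA HiFi can amplify fragments lacking the 3′ adapter, probably by mispriming on insert bases matching its start. Trimming those bases moves the apparent cut inward and plants a false motif downstream. We should suspect that our nuclease could acquire an invented specificity too.

Before building the profile, extract the three reference bases beyond each 3′ end. For each read length, divide the frequency of matches to the adapter's first three bases by the chance frequency. Without enrichment, keep everything. Enrichment concentrated in short reads suggests mispriming. A solvent adduct can be calibrated and used, but a truncated read has lost its true end, so in that case discard all matching reads and exclude matching background sites.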